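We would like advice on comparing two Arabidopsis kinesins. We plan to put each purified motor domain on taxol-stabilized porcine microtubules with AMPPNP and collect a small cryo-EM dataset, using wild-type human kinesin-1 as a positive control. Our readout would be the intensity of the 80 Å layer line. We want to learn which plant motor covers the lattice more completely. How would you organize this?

Reading coverage from that line is customary, but it assumes that the samples are similarly ordered, and two different motors may not be. In human kinesin-1, the N255K substitution weakens the line while leaving a coat that looks much like wild type. The resemblance is unmeasured and may not carry over to plant kinesins, so examine yours directly.

Add a grid of bare microtubules and image all four samples under comparable conditions. After rejecting disrupted lattices, align the segments and make one sum per sample from an identical number of them. Your main readout should be the motor density beyond the tubulin wall, judged against the bare and kinesin-1 sums. Flexible heads can lower this as well, so disregard small differences.

Alongside the imaging, verify that each motor sediments with microtubules, and stays soluble without them, in the same buffer with AMPPNP. A motor that binds there but looks sparse in ice needs another round of grid preparation.

If both plant motors approach the kinesin-1 density, report both as well decorated, even if their lines differ sharply.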